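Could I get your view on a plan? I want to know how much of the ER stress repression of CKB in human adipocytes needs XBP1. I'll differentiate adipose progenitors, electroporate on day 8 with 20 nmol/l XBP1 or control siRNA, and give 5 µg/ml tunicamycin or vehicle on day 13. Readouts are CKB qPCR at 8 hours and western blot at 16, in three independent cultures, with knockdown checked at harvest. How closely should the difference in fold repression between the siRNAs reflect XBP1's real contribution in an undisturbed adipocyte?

My first thought is that losing XBP1 might hold back maturation, leaving me comparing cells at different stages. By day 8, though, the adipocyte programme is largely established, and each siRNA has its own vehicle baseline. Maturation would have to shift enough to change stress responsiveness itself, which seems unlikely this late. Similar lipid content, ADIPOQ and basal CKB would reassure me.

Next I wonder what the handling does. Electroporation injures membranes, but both arms receive it and have five days to recover. The vehicle is matched, and 20 nmol/l siRNA is a modest dose. The XBP1 siRNA does have a second effect, since removing XBP1 can increase IRE1 activity and its degradation of other mRNAs. To mask a rescue, that would have to remove CKB mRNA appreciably faster than in controls. I have no particular reason to think CKB is a substrate, and this much tunicamycin should drive IRE1 hard in both arms.

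Tunicamycin also increases XBP1 transcription and splicing, so it amplifies whatever escapes knockdown. Silencing should last five days in these nondividing cells, but I would check spliced XBP1 and a target such as DNAJB9 in the treated wells. If their induction is mostly lost, the remaining bias should be modest.

I would therefore expect a reasonable approximation of XBP1's contribution under tunicamycin stress, probably somewhat low because knockdown is incomplete. I would run the plan, compare log fold repression between siRNAs and base the estimate on qPCR, since existing CKB protein may decline little in 16 hours.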